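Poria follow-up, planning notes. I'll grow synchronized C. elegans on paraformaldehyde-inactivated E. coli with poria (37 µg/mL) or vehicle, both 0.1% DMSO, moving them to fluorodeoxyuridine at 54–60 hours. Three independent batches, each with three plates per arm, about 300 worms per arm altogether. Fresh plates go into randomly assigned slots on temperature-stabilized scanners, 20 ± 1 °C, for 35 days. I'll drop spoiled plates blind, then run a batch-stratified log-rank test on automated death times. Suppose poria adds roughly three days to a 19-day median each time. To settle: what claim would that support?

My first question is whether poria could act through the food. An antimicrobial extract can lengthen worm life by restraining bacterial growth, but these bacteria are already inactivated in both arms, so that route is largely closed.

Could the scanners mistake better movement for longer life? They infer death from the final cessation of movement, including small postural changes in worms that have stopped crawling. Controls would have to lie alive and completely still for three days longer than treated worms, which seems unlikely. Thirty-five days should also capture nearly all deaths around medians of 19 and 22 days.

Then there is fluorodeoxyuridine, which can modify longevity responses. Both arms receive it around the start of adulthood, and nothing here suggests a poria-specific interaction. It is a condition to report, and the comparison remains valid.

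So a three-day gain in all three batches would support the claim that this poria preparation, at 37 µg/mL, reproducibly extends median C. elegans lifespan by about 16% over vehicle, at 20 °C on inactivated E. coli with fluorodeoxyuridine. I could add that the effect does not require live bacteria. Mechanism, healthspan and benefit in other species would remain separate questions.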